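An assay that gathers several things into one number exaggerates whichever one it is named for. Biologists often estimate non-infectious virus-like particles by spinning down culture fluid and measuring their building block, Gag. A mutant that makes no recognisable particles can still score well, probably because clumped Gag sinks on membrane fragments. The total cannot reveal the protein's state.

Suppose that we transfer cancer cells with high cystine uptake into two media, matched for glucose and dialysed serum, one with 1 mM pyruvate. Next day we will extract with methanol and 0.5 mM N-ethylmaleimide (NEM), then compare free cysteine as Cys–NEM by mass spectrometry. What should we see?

Once again, two states can feed one readout and keep it high. Free cysteine corresponds to the true particles, and cysteine reversibly tied to pyruvate to the clumps. By removing the first, NEM drains the second, so the media may look equivalent despite a real difference.

Even this little NEM counts both and can wholly conceal sequestration. Microscopy can sort out Gag, but cysteine needs a chemical record. Extract matching wells in plain 80% methanol and measure 1DC and 3GC, the lasting conjugates it forms with triose phosphates inside living cells. Check that those sugar phosphates are unchanged, then read lower conjugates as a relative sign of less free cysteine.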